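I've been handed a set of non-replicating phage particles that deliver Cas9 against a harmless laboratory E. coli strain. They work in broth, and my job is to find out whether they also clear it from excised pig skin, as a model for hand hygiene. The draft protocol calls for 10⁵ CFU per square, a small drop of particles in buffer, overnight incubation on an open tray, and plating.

I need to consider what happens after the DNA gets in. The cells have to build Cas9 and guide RNA themselves, and they take hours to die. On an open tray, my drop might last only a quarter of an hour. Drying would probably suppress expression, so a negative result would tell me little, even with complete adsorption.

I'll use an antimicrobial-free hydrogel, once I know that cells and particles tolerate it. For 500 particles per cell, I need 5 × 10⁷ per square, which is 10 µL at 5 × 10⁹ per mL. That goes into about 40 µL of gel, spread across the inoculum and left wet. I'll time the moisture against broth killing and cover all squares if necessary, recovering cells from the covers as well.

Moisture could change survival by itself, so I need blank gel and non-targeting gel. My readout is non-targeting minus targeting mean log₁₀ CFU.

I'm extrapolating from sparse S. aureus mouse evidence to a new species, particle and surface. Parallel buffer squares will show whether gel helps here.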